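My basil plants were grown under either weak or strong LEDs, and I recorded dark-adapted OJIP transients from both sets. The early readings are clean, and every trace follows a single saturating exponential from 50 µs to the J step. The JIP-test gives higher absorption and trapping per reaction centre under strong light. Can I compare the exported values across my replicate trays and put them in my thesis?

Dismissing this difference as a connectivity artefact would be a mistake. That problem arises when growth light changes excitation sharing between photosystem II units, making the early rise more sigmoidal in one group and depressing its calculated fluxes. Each trace's fluxes then need multiplying by 1 + C, where C measures that sigmoidal curvature.

Your rises are exponential in both groups, just as the standard calculation assumes. C is therefore essentially zero and the multiplier is one. Compare the exported fluxes as planned, using trays as replicates, and report the differences with confidence intervals.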